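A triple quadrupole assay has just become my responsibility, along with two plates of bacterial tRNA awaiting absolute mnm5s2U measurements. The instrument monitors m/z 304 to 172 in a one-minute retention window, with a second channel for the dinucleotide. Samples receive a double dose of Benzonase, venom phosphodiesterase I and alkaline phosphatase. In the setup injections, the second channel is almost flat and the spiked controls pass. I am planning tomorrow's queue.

This instrument records only what I request, and I am missing a precursor. Heavy digestion with these enzymes can turn out part of the mnm5s2U as an unknown product 154 Da larger. It apparently arises as dinucleotide is cut, so the flat channel proves little, and free spikes never pass through that reaction.

Reprocessing won't help, so I need new injections. I'll scan around 458.1 throughout the gradient, check the isotope envelope, collect product ions for evidence of the modified base, and run enzymes alone as a blank. I can try 458.1 to 172, but must verify that transition, especially as the sparse existing evidence is from negative mode.

Then I'll monitor 304.1, 458.1 and 610.1 together and total area/response factor across them, with a separate factor for each transition. That total should stay level when I change digestion time and enzyme loading. If the heavier forms matter and I can't calibrate them, the plates either wait for a validated alternative digest or yield only minimum amounts.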